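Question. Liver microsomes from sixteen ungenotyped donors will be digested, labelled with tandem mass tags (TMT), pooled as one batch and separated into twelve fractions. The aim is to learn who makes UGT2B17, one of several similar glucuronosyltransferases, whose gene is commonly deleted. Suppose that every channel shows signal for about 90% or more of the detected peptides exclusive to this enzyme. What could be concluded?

Model answer. Samples that may differ in whether they contain a protein are being mixed before measurement. A peptide is then identified from the mixture, and credited to individuals through their reporter signals. Channels that lack it commonly register something anyway, probably through co-isolation of other peptides and interference between reporter ions.

Here, any donor who makes UGT2B17 supplies peptides along its whole length, and donors without the gene can appear to share nearly all of them. Calling all sixteen positive could therefore hide every deletion in the group. The result suggests that the enzyme is in the pool, but doesn't establish who contributed it.

Even in separate runs, samples lacking a gene can yield several of its unique peptides, although patchy coverage and trace abundance then help to expose them. In a mixed TMT batch, an absent protein can show nearly complete coverage, so neither coverage nor a two-peptide rule should be used.

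The batch should instead include known negatives, such as microsomes from donors with both copies deleted. Compare each exclusive peptide's intensity with its intensity in those channels. Positives can be about ninefold stronger, but the gap can shrink to 2.5-fold in a given batch and twofold for weak peptides. Leave borderline donors unresolved, and confirm calls by genomic sequencing or a specific antibody.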